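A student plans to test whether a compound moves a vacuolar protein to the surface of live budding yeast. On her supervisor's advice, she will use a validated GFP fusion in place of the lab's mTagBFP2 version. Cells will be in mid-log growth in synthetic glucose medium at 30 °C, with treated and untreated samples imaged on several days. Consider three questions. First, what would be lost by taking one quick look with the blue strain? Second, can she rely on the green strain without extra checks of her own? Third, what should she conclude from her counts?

1. A hasty result from the blue strain could show movement where the compound did nothing. Many mTagBFP2 fusions to internal organelle proteins can produce a plasma membrane ring under these growth conditions, and it comes and goes between experiments. The tag is probably to blame, though blue background could be. Anyone interpreting that ring needs the untagged parent imaged in a session where it appears, plus a GFP fusion matched for promoter, linker, terminus and copy number.

2. Yes, as far as this ring is concerned. Validated green and red markers need no check for it under her conditions, although any tag can affect localization in other ways. Her measurement involves neither mTagBFP2 nor the blue channel, so she has no reason to investigate the blue strain first.

3. She should calculate the fraction of cells with surface GFP in treated and untreated samples for each day. If the treated fraction is reproducibly higher, she should report relocalization. If it is not, she should report that she detected no movement.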